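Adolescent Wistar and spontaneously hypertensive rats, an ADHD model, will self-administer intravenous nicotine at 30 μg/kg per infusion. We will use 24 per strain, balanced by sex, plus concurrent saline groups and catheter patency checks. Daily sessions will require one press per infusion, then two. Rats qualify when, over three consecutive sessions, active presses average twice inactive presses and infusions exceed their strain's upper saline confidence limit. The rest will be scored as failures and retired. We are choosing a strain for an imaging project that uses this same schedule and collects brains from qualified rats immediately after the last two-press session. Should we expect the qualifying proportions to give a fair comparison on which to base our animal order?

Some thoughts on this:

Hyperactivity is the natural first worry, because spontaneously hypertensive rats may press more whether or not nicotine reinforces them. Indiscriminate pressing would raise both lever counts, though, pushing the ratio toward one. A rat that simply likes the active lever would still have to exceed its own strain's saline limit. Together, those requirements give reasonable protection against mistaking activity for drug taking.

The reverse could also happen, with heavy inactive pressing or a high saline baseline excluding rats that do find nicotine reinforcing. That would matter if you were making a claim about which strain is more vulnerable to nicotine. For your order, however, a rat that misses the criteria supplies no brain, whatever the reason, so counting it as a failure measures the yield correctly.

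Similarly, one strain might learn more slowly and catch up with extra sessions, or the ranking might change when each infusion costs five or ten presses. Retiring the failures would conceal any late recovery. But your imaging project uses the same schedule and ends immediately after the last two-press session, so its rats will never get that extra training or face those demands. Blocked catheters could also look like poor acquisition, and your patency checks already address that.

That leaves sampling error. With 24 rats per strain and qualifying rates near one half, each proportion has a standard error of about 10 percentage points, and their difference has one of about 14. A gap of around 30 points would therefore be persuasive, while a gap of two or three rats would be effectively a tie. This limits precision without favouring either strain, and balancing by sex prevents an unequal mix from tilting the result.

Yes, I am fairly confident that the qualifying proportions will give you a fair comparison for the animal order, because they measure the very outcome the imaging project needs under the conditions it will use. Go ahead as planned.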